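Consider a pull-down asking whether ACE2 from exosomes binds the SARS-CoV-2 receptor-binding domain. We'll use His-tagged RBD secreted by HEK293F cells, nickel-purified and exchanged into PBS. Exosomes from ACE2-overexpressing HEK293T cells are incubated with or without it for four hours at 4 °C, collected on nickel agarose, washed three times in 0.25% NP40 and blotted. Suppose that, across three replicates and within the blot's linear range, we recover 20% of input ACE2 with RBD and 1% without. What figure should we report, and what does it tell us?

We should report that RBD specifically recovered about 19% of input ACE2, which is 20% minus the 1% background, or a roughly 20-fold enrichment over beads alone. This tells us that ACE2 from these exosomes can bind the RBD.

The control without RBD measures how much ACE2 sticks to nickel agarose or remains trapped after washing, and it accounts for only a twentieth of the signal. We might wonder whether ACE2 is merely riding on vesicles captured through another component, but the NP40 washes should dissolve the membranes and remove most such passengers, while the high-affinity ACE2–RBD interaction tolerates mild detergent. Because the bands lie within the linear range, we can compare them quantitatively, and we should show both recoveries with their spread across the three replicates.

The 19% is a recovery under these conditions, which depends on RBD concentration, bead capacity and washing losses, so the fraction of ACE2 capable of binding may well be higher.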